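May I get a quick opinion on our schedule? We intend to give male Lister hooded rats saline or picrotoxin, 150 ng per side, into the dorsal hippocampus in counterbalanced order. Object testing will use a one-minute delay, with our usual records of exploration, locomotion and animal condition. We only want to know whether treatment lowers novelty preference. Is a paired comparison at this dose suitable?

Yes. That dose causes trouble in the ventral hippocampus, where it curtails sampling and can provoke shakes and occasional seizures. Your infusions are dorsal, where these rats sample normally and show few signs, so shorter sampling would not account for a lower preference. Results aren't uniform between labs, but your routine records provide the local check. Calculate (novel − familiar)/(novel + familiar) for each session, compare drug with saline within rats, and show the time at each object too. Keep your dose and run the paired comparison.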